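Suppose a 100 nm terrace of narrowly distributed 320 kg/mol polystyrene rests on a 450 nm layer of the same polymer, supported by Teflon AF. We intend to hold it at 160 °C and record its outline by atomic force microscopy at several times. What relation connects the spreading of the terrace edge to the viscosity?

Determine the viscosity from an identical film annealed alongside on uncoated silicon. The need for it follows from the flow.

Assuming Newtonian flow and gentle slopes, curvature drives a shear flux (v/3)h³ ∂³h/∂x³, where v is surface tension divided by viscosity. Polystyrene also slips on Teflon AF, even this slowly, adding a flux vbh² ∂³h/∂x³ for slip length b. Conserving volume gives

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

If we further assume a shallow step, h in the bracket becomes the mid-step thickness h₀ = 500 nm. The profile then depends only on the product v(1 + 3b/h₀), so it cannot separate v from b. For these long chains b is near 350 nm, and a no-slip fit is predicted to give about a third of the true viscosity.

Silicon has b = 0 and therefore supplies v alone. The equation assumes b is much smaller than h, but allowing intermediate slip raises b by only about 30% at worst. Fix v and the measured thicknesses, fit only b on Teflon AF, and report it once late profiles collapse against x/t^(1/4).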